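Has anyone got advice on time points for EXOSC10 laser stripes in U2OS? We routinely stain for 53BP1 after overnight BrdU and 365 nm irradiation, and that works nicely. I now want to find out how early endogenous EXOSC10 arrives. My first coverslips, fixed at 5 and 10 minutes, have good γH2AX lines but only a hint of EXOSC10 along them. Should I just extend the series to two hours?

Before extending the series, get EXOSC10 out of the nucleoli. Their signal swamps weak lines, and they probably keep much of the protein unavailable, so you could mistake poor detection for late arrival.

Put the cells in 40 nM actinomycin D (about 50 ng/mL) for an hour before you fire the laser. Stagger the dishes so each gets the same pretreatment, and add the drug to your imaging medium too. RNA polymerase I is especially sensitive to it, and shutting that enzyme down disperses EXOSC10 into the nucleoplasm.

The evidence is qualitative and from HeLa, so titrate in unirradiated U2OS and take the lowest dose that shifts the staining. Staying low matters, because once you inhibit polymerase II, recruitment suffers. You can check that nucleoplasmic ethynyl uridine incorporation persists.

Then repeat your early points and add 30 minutes, when stripes are known to be visible. Include a drug-only dish for background γH2AX and an irradiated dish without drug. Report the timing as applying to pretreated cells, since enlarging the free pool may change the kinetics.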